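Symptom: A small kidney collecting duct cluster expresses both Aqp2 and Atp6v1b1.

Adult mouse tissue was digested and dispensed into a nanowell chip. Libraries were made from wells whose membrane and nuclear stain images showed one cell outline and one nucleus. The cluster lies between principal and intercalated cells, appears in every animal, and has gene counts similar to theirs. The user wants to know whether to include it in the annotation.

Diagnosis: Mixed profiles in dissociated epithelium often come from neighbors that never separated. When cells are captured unseen, such pairs can raise estimated doublet rates to about 30% despite sorting, and the cluster needs comparison with a synthetic mixture of its parents.

Here, however, each library came from a well imaged as containing one cell. An attached pair would have shown two nuclei and been excluded. The ordinary gene counts agree with the images, so attached neighbors do not explain this cluster.

Action: Keep it and annotate as usual.

1. Complete routine quality checks, including mitochondrial fraction and ambient RNA, since free transcripts can enter a well holding one cell.
2. Score cell cycle to see whether proliferation drives the grouping.
3. Run differential expression against principal and intercalated cells separately.
4. Give the cluster a descriptive label, and state the imaging criterion in the methods.

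Co-expression alone does not show that one type becomes the other. Use tissue staining to locate the cells, and lineage tracing if you intend to claim conversion.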